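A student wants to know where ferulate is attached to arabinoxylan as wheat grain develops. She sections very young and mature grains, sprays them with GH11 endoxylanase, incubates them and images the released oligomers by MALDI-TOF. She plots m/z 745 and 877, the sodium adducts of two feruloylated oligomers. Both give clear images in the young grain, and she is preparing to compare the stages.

**Do the young images establish early feruloylation?**

No. Young arabinoxylan is heavily acetylated, and acetylated oligomers at 743 and 875 put unresolved M+2 isotopes on both targets.

**Why would mere isotopes matter?**

They carry roughly 10% of their parent's intensity, while feruloylated signal can be below 1% of nonferuloylated signal. Her maps may mostly show acetylation.

**What should she do?**

She should digest fresh sections with xylanase plus an acetylxylan esterase that spares ferulate, preferably at both stages. The maps become trustworthy once 743 and 875 vanish while 745 and 877 persist.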